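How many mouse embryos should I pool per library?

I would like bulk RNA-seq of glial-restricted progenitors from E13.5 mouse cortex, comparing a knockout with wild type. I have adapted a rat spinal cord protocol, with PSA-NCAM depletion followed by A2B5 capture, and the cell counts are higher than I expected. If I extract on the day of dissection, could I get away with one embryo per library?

Find out how many of those cells could be progenitors before deciding. Stain a fresh aliquot from each genotype for βIII-tubulin, then multiply the total count by the negative fraction.

In rat cortex at E15, only around a fifth of this fraction is non-neuronal. The remainder are postmitotic neurons with the same surface phenotype, so further capture cannot help. If mouse behaves similarly, your libraries would mostly describe neurons, and a genotype difference in neuron abundance could pass for gene regulation.

If you find neurons, pilot the following:

1. Seed onto fibronectin/laminin at 37°C in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF.
2. Maintain for about a week with two passages, throwing away floating cells. This exploits the neurons' poorer attachment and survival.
3. Restain a parallel well, aiming for no βIII-tubulin+ cells among 300.
4. Harvest both genotypes at the same day and passage, and call them culture-expanded.

The support for this is narrow and comes from rat, so verify that your cells make oligodendrocytes and astrocytes but no neurons. If fresh aliquots already lack neurons, extract immediately.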